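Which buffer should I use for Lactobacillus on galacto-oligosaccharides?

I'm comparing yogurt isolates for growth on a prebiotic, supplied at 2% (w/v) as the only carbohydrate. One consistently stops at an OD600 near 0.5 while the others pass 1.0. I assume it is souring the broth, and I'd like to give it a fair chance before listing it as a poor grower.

Best answer: Vary the sugar before changing the buffer. Try 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, keeping everything else equal, and record blank-corrected OD and pH through about 72 hours. A simple acid ceiling predicts that yield flattens as sugar rises. If less sugar gives more cells, that explanation is insufficient, and you should grade the isolate at its confirmed peak. With Bifidobacterium on 2′-fucosyllactose, using 2% can cost almost half the attainable biomass. That evidence is limited and may not carry over to your organism, hence the test.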